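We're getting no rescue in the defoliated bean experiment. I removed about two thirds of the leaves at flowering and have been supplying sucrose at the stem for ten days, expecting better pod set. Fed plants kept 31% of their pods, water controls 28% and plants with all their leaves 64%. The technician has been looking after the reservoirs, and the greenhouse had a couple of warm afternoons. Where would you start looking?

I'd start with how much sucrose actually went in. Defoliation clearly worked, but 31% against 28% says little about carbon until you know the dose. Ask the technician what volumes disappeared, whether solutions were replaced or topped up, and whether any ran dry on the warm afternoons.

Blocked delivery is likeliest. Cloudiness or slime points to microbes, while a reservoir that dried out may have let air into the feed. If you're using cotton wicks at about 300 mM or more, look for sugar crystals, which can form even on covered wicks. Put food dye in a few reservoirs and section those stems several hours later. If it hasn't moved, use fresh feeding sites and sterile solution changed daily.

Next, the dose may be too small even with good flow. One milliliter a day of 100 mM sucrose supplies 34 mg, whereas the missing leaves could have supplied several hundred. If your figures fall that short, add feeding sites, try around 300 mM while checking uptake, or remove fewer leaves. At 300 mM or more, skip wicks and immerse a freshly cut leaf stalk directly in the solution, recutting after a week. Try this on a few beans first.

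If plenty went in, look at timing. Flowers and young pods can commit to dropping within days, so start feeding two days before defoliating and tag flowers by opening date. Heat alone is a weaker explanation, given that intact plants kept 64%.

Should verified feeding still fail, try shading intact plants, with and without sucrose. Rescue there would suggest that defoliation removes something else too, such as transpiration or leaf nitrogen.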